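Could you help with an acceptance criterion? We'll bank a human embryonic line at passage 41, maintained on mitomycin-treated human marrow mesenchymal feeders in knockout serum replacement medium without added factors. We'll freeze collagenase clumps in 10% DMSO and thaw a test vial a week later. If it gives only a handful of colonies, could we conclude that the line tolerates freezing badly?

That conclusion assumes that the customary handling gives the cells their best chance. But handling rules are established under particular conditions, and where they stop holding, the method's weakness looks like a defect in the material. Your clump harvest comes from other culture systems, and on your feeders it could make a sound line look fragile.

On human mesenchymal feeders without added bFGF, Accutase single cells give more colonies after thawing than collagenase clumps, even without ROCK inhibitor. They probably benefit from being more numerous and taking up DMSO more evenly, though the size of the gain is uncertain.

Before judging the line, disperse a matched well in 1 ml of Accutase at 37°C, trying about nine minutes. Dilute, strain, spin and freeze it in one vial. Thaw both preparations in triplicate on fresh feeders, leaving out bFGF, which suppresses recovery on adipose-derived mesenchymal feeders and may do so on yours. Then compare undifferentiated, alkaline phosphatase-positive colonies per harvested well at about day 12.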